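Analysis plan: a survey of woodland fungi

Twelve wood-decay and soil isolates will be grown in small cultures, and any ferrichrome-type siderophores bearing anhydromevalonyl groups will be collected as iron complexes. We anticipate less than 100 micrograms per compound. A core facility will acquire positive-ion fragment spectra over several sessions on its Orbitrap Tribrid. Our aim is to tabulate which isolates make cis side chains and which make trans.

All assignments will rest on iron-free ligands. Spectra of the complexes appear uninformative about geometry, and our yields will fall well short of the milligram needed for NMR.

Preparation will start with a trial portion, as recovery has not been established. Each aqueous complex will receive 8-hydroxyquinoline for 30 minutes at 60 °C, followed by five chloroform extractions and C18 HPLC of the aqueous layer. Where family membership is doubtful, another portion will stand at pH 12 for an hour at room temperature and overnight at 4 °C. Ester-linked siderophores might mimic the diagnostic loss, and survival will count against such links.

Every session will include desferrirubin (trans), which loses an internal hydroxyornithine, and desferrirhodin (cis), which mainly loses acyl groups. This behavior is known from a single instrument, where trans epichloënin A also conforms. We expect it at the facility and will use the standards to check.

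For standards and unknowns alike, we will isolate [M+H]⁺ in a 1.5 m/z window and use 100,000 resolving power. Ion-trap collision-induced dissociation at 35% relative energy will be averaged with HCD spanning 5–75%. Doubly charged and negative ions will not be scored.

Losses will be calculated as precursor minus fragment. Strong loss of 130.074 Da will count toward trans, once distinguished from acyl plus water at 130.063 Da. Sparse spectra dominated by repeated 112.052 Da losses will count toward cis only when hydroxyornithine loss is slight, since trans compounds shed acyl groups too.

The table will note that the cis pattern rests on one compound and that matching cannot exclude mixed chains or isomer mixtures. Suspected analogs lacking N-hydroxyl groups will go unscored, as they could falsely appear cis.

Clear matches from sessions with clearly different standards will be entered as provisional. All remaining compounds will stay unassigned and be scheduled for larger cultures and NMR.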